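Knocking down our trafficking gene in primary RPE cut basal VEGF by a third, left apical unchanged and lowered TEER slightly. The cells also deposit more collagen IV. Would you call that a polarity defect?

Not yet. I'd call it reduced basal VEGF recovery. Missorting should send more VEGF apically, and a leak should also raise the apical share at the expense of the basal, whereas your total has fallen. With the extra collagen IV, my first suspicion is that a thicker basal matrix is retaining VEGF, probably through associated heparan sulfate. Reduced production or impaired basal exocytosis are the other good candidates.

Three checks should separate these:

- Measure VEGF in both media, a heparin wash and the lysate, alongside VEGFA mRNA, normalising for cell number. More heparin-releasable VEGF suggests matrix trapping, intracellular accumulation suggests a secretion block, and lower mRNA suggests reduced production.
- Take confocal side views of ezrin, Na/K-ATPase, a basolateral marker such as BEST1 or MCT3, and ZO-1. Check that PEDF secretion remains mainly apical.
- Measure fluorescent dextran flux, ideally around 40 kDa, to see whether the small TEER drop matters for something the size of VEGF.

Confirm the phenotype with a second knockdown reagent or a rescue. I'd use the term polarity defect if membrane markers redistribute or several cargoes lose their directional bias. If those hold, you have a more selective secretion or matrix turnover phenotype.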